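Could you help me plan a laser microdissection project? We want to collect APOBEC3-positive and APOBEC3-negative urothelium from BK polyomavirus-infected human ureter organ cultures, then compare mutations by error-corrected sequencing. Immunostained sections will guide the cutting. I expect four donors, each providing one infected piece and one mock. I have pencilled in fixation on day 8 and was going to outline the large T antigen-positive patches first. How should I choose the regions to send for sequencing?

Move fixation to about day 21 before you plan anything else. On day 8 you will probably have no APOBEC3-positive regions to collect. Intact urothelium shows these proteins late, as damaged infected cells are forced out at the surface. Even day 14 can give extensive viral staining with next to no APOBEC3. You could spend the sequencing budget on tissue that had not yet responded.

Here is how I would proceed.

1. Take each infected piece and its mock to three weeks. You will still have plenty of infected cells. Add a two-week piece only if a donor is unusually generous.
2. Screen each block for inclusions, nuclear dissolution and extruding VP1-positive cells, with enough intact lining nearby to dissect.
3. Review the first donor before committing the others. If there is viral antigen but no extrusion or APOBEC3, lengthen the culture, mock health permitting. If little epithelium survives, shorten it. The timing has only modest, descriptive support and may vary with donor, dose and strain.
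4. Map the scattered foci through several levels, labelling APOBEC3 together with VP1 or large T antigen. Include a positive staining control, and call a donor unresponsive only if it works and advanced foci are present.
5. Use APOBEC3A-specific and APOBEC3A/B/G antibodies. Record regions that stain only with the latter as possibly APOBEC3B.
6. Score and collect infected cells, their antigen-negative neighbours and distant epithelium separately, with mock as the baseline. Your proposed outlines would exclude most APOBEC3-positive cells, because these generally lack viral proteins.

Label the neighbours "antigen-negative", since they might still contain virus. Also, three weeks is a time for seeing protein, and it does not guarantee measurable mutations. Sequencing must answer that, so first check that your fixation yields suitable DNA. If you later add RNA work, kidney cells or growing cultures, work out their schedules independently.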